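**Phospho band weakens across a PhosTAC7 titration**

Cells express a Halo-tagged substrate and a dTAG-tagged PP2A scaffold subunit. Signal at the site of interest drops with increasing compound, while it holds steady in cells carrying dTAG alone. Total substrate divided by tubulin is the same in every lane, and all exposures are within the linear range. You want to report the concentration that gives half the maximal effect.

Fit the dose response in the ordinary way. A weakening phospho band misleads when a chloroalkane bridge removes the Halo fusion itself, as can happen with TFEB-Halo. The total signal then fades too, even without recruited phosphatase, and a different tag pair is the next thing to try. Here, total substrate is constant relative to tubulin, so depletion cannot explain the decline. There is no reason to replace the tags.

For each lane, divide phospho-signal by total substrate, then express the result as a fraction of the vehicle value. Plot these fractions against log concentration and fit a four-parameter logistic curve. Report the midpoint, the maximal reduction and the treatment time, with uncertainty from independent repeats. If the curve has no lower plateau, extend the range before quoting a midpoint.

The flat response with dTAG alone shows that the effect needs the recruited scaffold. Your estimate applies to this substrate and tag arrangement, so check abundance afresh when you move to another target.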